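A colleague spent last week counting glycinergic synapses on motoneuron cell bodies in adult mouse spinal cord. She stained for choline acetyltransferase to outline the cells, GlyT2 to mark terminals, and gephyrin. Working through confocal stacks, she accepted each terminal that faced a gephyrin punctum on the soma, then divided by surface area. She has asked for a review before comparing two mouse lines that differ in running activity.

Her counting rule is appropriate. Requiring gephyrin causes trouble when a sizeable share of real synapses have too little to detect. That can happen at GABAergic synapses on neocortical pyramidal somata, where roughly a fifth to a third may be missed, especially small ones. Reports on that shortfall are mixed, so anyone working there should check it against receptor staining or ultrastructure.

She, however, is counting glycinergic synapses in the spinal cord. Glycine receptors are held at these synapses by binding directly to gephyrin, and their clustering depends on it. Gephyrin opposite a GlyT2 terminal is therefore a sound marker of the structure she wants. Substituting the GABA-A receptor α1 subunit would mean staining for the wrong receptor.

She should go ahead with the same acquisition settings and distance limit for both lines, working blind to line. Each contact should be followed through its planes to confirm that the punctum belongs to the motoneuron. She can shift one channel to estimate chance pairing, then average densities within each mouse and compare the lines.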